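Equal colour in two ethanol extracts is easily mistaken for equal staining of two bacterial films. Yet a treated film can hold back more of its crystal violet dye than a control does. That dye is thrown out with the vial, and a real increase goes unseen.

Similarly, a faint blot band from mutant worms can pass for a shortage of protein. If more of that protein sediments with the debris when the homogenate is cleared, the band weakens although the total has not fallen. Both comparisons fail because the groups surrender unequal shares to the waste.

**Exercise.**

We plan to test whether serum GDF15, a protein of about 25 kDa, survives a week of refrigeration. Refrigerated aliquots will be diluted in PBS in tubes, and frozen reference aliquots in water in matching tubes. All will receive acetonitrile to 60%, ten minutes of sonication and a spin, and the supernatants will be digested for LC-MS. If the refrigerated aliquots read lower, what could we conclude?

**Solution.** Part of each sample is discarded, and the groups reach that step in different conditions. Whenever conditions affect how a target divides, a difference in recovery can pose as a difference in amount. Here the pellet corresponds to the stained vial or the worm debris, and the unequal condition is the diluent. Added salt makes small serum proteins precipitate at lower acetonitrile percentages, an effect known from qualitative evidence and still unexplained. The refrigerated aliquots could therefore read low with no decay at all, so we could conclude nothing about storage.

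Buffer closes the window in which abundant proteins precipitate while small ones stay dissolved. Prepare both groups with 50 µL of serum, 50 µL of pure water and 150 µL of acetonitrile. Keep to this 60%, since 50% leaves more albumin, and add no urea, since the solvent already partly unfolds proteins. Immunoblot pellet and supernatant for GDF15 before comparing storage conditions.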